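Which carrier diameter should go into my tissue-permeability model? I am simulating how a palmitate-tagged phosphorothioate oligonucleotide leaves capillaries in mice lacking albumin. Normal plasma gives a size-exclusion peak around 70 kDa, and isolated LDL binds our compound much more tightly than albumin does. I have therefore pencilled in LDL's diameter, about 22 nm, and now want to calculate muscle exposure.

Start with an albumin-sized carrier, roughly 7 nm, since LDL could overstate the diameter threefold. Tight binding must be weighted by abundance. Backbone binders such as histidine-rich glycoprotein can outweigh LDL and keep the compound at 60–80 kDa.

For every carrier, including backbone binders, calculate w = binding-site concentration/Kd using knockout concentrations. Model each size class with its summed shares, w/(1 + Σw).

Evidence is limited, so confirm the profile in knockout plasma at your dosing concentration. Name the carrier only after depletion and add-back, because size cannot identify it.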